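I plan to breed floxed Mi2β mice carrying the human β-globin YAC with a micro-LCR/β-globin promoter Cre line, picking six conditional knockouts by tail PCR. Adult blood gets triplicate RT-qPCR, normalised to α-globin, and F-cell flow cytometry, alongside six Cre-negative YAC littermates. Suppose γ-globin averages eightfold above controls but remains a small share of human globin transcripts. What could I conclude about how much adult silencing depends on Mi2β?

Cre deletes the floxed gene cell by cell, and globin-driven transgenes can be variegated. Tail PCR establishes inheritance, but says nothing about excision in erythroblasts. That matters here, because a small γ-globin share could reflect either weak derepression in every cell or strong derepression in the few that lost both alleles. F-cell staining cannot settle this, since even uniform deletion can give patchy γ expression.

The eightfold rise therefore supports a contribution from Mi2β, but may greatly understate it. You cannot conclude that most silencing is independent of Mi2β. Measure excision and Mi2β protein in sorted marrow erythroblasts from each mouse. If loss is nearly complete, other mechanisms maintain most silencing.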